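How much of a sample is really the thing on its label? Vesicles harvested from virus-infected cultures come mixed with virus particles, because collection methods bring down both. The particles' RNA is then listed as vesicle cargo. Any technique that gathers close neighbours together risks giving one the other's properties.

Microscopists gather their samples optically, with similar consequences.

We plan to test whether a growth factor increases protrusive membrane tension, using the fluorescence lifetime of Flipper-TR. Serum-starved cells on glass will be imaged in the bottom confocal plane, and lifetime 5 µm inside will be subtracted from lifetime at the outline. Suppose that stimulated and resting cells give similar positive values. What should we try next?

The outline is a place where two kinds of material can be collected as one. Like virus accompanying vesicles, unattached membrane curving away from the glass probably enters the slice alongside the adhered surface. Resting cells then look tense, and a real response may be dismissed as a small addition.

On glass, adhered membrane reads about 0.25 ns shorter than free membrane, and even quiet edges carry an actin-independent rim 1–2 µm wide. Protrusive tension declines roughly linearly beyond it over about 10 µm, so the 5 µm reference also subtracts part of the response. As this neighbour cannot be removed from the cell, measure full profiles to at least 10 µm. Subtract those of shape-matched, actin-arrested cells, and compare stimulated and resting slopes beyond the rim.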